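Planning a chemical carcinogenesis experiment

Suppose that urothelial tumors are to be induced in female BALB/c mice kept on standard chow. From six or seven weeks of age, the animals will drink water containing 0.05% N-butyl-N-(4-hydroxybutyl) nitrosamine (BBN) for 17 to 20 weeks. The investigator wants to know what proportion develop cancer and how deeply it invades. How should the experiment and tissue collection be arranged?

The most important decision is which organs to examine. Although BBN is known as a bladder carcinogen, these females mainly develop invasive carcinoma of the renal pelvis or ureter. Expect it in over four-fifths of evaluable animals, and bladder cancer in less than a fifth. Collecting only bladders therefore misses most cancers. The mice also lose weight severely while drinking normally, and die early. Upper tract cancer is the probable cause, though toxicity or benign obstruction may account for some deaths.

1. Match the animal to the organ. BALB/c females suit upper tract work, and C57BL/6J males suit bladder work.
2. Specify one diet and record it. Upper tract work calls for standard chow. Purified AIN-93G without added alanine, begun a week before BBN, virtually eliminates upper tract cancer at 17 weeks and prevents the wasting, yet nearly half the mice get bladder cancer. How it protects is unresolved.
3. Run a small pilot, following weight and water intake. The pattern is known for Japan SLC females on Oriental Yeast MF chow and needs checking with other suppliers, feeds, doses or facilities. Allow for up to about a third dying unexpectedly.
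4. At decline, death or week 17, section the bladder, both renal pelves and the full length of both ureters. Tumors are often unilateral, so one side cannot stand in for the other.
5. Include animals found dead. If T mice have tumors, U cannot be examined and N is the total, report incidence from T/N to (T + U)/N.

Then act on the pilot. Healthy mice without upper tract tumors call for a review of diet, supplier and BBN intake. Sick mice without them call for a search for another cause. If sick mice have invasive upper tract cancer, proceed with an upper tract model, or change to C57BL/6J males if the question concerns the bladder.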